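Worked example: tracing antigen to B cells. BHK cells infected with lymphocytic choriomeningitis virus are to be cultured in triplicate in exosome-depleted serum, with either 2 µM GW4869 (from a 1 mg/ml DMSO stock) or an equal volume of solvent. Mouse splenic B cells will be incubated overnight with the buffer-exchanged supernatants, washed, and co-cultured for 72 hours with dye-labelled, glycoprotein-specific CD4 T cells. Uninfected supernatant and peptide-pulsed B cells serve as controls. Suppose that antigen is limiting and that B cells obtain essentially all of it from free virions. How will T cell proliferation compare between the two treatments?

Let's imagine we see less proliferation with GW4869 and wrongly credit exosomes. Uninfected supernatant was negative and peptide-pulsed B cells worked, so what did we miss? Neither control tells us how much virus the treated BHK cells released.

With antigen limiting, a severalfold fall in virion output would show up in the T cells. GW4869 inhibits neutral sphingomyelinase, and some enveloped viruses do depend on that enzyme. However, LCMV buds at the plasma membrane, driven by its Z matrix protein, a route distinct from ceramide-driven budding into endosomes. We are also using a modest dose. The stock is roughly 1.7 mM, so 2 µM brings only about 0.12% DMSO, matched in the control. An effect on yield is possible, but we have no particular reason to expect a large one.

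Working forward one step, could carried-over drug suppress the lymphocytes? GW4869 dissolves poorly, so some might survive buffer exchange as particles or bound to membranes. But we start low, remove the free drug, and wash the B cells before the T cells arrive. Enough remaining to impair presentation or division seems unlikely.

So we expect similar T cell proliferation with GW4869 and solvent, both above the uninfected background. Reducing exosomes removes something that, by our assumption, supplies essentially no antigen. If we did see a drop, we would compare virion glycoprotein and titres in the exchanged supernatants before attributing it to exosomes.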